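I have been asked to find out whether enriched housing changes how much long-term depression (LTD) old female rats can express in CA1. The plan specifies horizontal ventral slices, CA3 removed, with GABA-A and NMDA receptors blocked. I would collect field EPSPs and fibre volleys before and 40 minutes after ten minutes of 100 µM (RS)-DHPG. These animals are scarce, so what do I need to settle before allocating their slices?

First I must run a few interleaved slices at 100 µM and 1 mM. In the equivalent slices from young adult males, 100 µM reaches only about half of maximal LTD. If that carries over to old females, I would underestimate their capacity, and a housing effect on drug sensitivity could look like an effect on the ceiling. A small pilot will tell me whether a full curve deserves the tissue.

I'll take every slice from the same ventral level with the same cut. For the high concentration, I'll weigh about 3.7 mg of DHPG into 20 mL of saline just before use and check its pH. Making it from a 10 mM aqueous stock would water down the saline by 10%.

Each slice gets one ten-minute exposure. At baseline and 40 minutes after the drug, I'll step the stimulus from threshold to ten times threshold and fit EPSP slope against volley amplitude. My measure is LTD (%) = 100 × (1 − later gradient / baseline gradient).

Extra depression at 1 mM would probably reflect fuller activation of group I metabotropic glutamate receptors. To check for injury and off-target action, I need unchanged volleys and no LTD when mGlu1 and mGlu5 antagonists are present together. Failure on either count sends me down to 300 µM to test again.

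With those controls passed, the pilot decides the allocation. If both concentrations give similar LTD, I'll keep 100 µM. If 1 mM gives clearly more, that alone won't prove a plateau, so I'll assign separate slices in each housing group to 0, 10, 30, 100, 300 and 1,000 µM. I'll then confirm that the top two agree, fit variable-slope curves, and test the housing effect separately on maximum and EC50.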